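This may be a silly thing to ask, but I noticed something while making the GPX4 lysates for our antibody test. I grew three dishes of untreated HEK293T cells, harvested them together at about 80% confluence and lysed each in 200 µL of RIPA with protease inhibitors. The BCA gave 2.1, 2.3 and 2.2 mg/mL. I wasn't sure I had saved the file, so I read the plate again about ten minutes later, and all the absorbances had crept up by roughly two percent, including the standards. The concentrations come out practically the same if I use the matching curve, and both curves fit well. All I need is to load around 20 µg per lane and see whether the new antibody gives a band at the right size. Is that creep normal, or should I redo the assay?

That creep is normal, and you don't need to redo the assay. The BCA reaction has no true endpoint, so color keeps developing at room temperature, and two percent in ten minutes is about what you'd expect. Your standards rose along with your samples, so either reading is fine with its matching curve.

1. For 20 µg, load 9.5 µL of the 2.1 mg/mL lysate, 8.7 µL of the 2.3 and 9.1 µL of the 2.2.
2. Bring each to 15 µL with RIPA, add 5 µL of 4× reducing sample buffer and heat at 95°C for five minutes.
3. Run a 12 to 15% or gradient gel and transfer to a 0.2 µm membrane if you have one, since GPX4 is small.

Look for the band at about 17 to 22 kDa.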